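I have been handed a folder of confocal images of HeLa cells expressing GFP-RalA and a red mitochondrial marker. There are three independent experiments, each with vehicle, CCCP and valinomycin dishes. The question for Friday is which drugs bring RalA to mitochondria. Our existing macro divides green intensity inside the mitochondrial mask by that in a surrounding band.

Ral travels on membranes, so it could gather beside mitochondria. That would brighten the band, and I would read recruitment as loss. Overlap could miss it too. I'll draw intensity profiles across mitochondria for each treatment first. If any show offset peaks, I'll threshold both channels and score every condition in sliding windows as min(m/p, p/m) × (m + p)/(2u), counting mitochondrial (m), RalA (p) and either-mask (u) pixels. I'll fix the window size on pilot controls, average windows containing both channels, and compare experiment means. A rise will show nearness, though not contact.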